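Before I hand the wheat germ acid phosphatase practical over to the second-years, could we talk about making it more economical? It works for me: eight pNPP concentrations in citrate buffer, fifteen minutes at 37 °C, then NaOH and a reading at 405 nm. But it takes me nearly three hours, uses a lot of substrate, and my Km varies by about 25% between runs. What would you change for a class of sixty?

I'd move it to microplates, with students in pairs. Try 80 µL buffered pNPP plus 20 µL enzyme, stopped with 100 µL of 0.5 M NaOH. Duplicates and blanks then need under 3 mL per pair. Without a plate reader, use semi-micro cuvettes at 1 mL final volume.

Save time by supplying ready-made dilutions, six concentrations spanning 0.2 to 5 times Km, and one shared nitrophenol standard curve.

Your scatter probably comes from timing or substrate depletion. Prewarm everything, start and stop with a multichannel, and use enough enzyme to consume under 10% at the lowest concentration in ten minutes. Make pNPP fresh, blank each concentration, and fit by nonlinear regression.

Pilot it once, then pool the class data. A 25% spread is respectable for teaching and makes a useful discussion.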